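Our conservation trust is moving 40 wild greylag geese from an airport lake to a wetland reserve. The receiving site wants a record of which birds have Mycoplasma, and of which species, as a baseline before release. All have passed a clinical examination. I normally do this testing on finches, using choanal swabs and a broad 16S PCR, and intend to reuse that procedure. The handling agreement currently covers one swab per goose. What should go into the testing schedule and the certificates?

Keep the broad PCR, but collect from the cloaca instead of the choana. Your finch procedure targets organisms of the upper airway. In geese, the mycoplasmas of interest are associated with the cloaca and reproductive tract, and being wild and clinically normal does not rule them out. Sampling through the mouth could leave you issuing negative certificates for many of the carriers.

At capture, pass a sterile synthetic swab gently into the vent to a depth of 1–2 cm and roll it against the wall to collect more than droppings. Conventional storage will serve: use PCR-compatible medium and a cool box, then freeze at −20 °C or lower before the day ends.

In the laboratory, make sure your 16S rRNA assay is specific to the genus, and add an internal amplification control. Faeces can block amplification, so a negative with a failed control needs repeating.

To name the organisms, begin with the M. anserisalpingitidis PCR on every positive, followed by those for M. anseris, M. anatis and M. cloacale. Where all four are negative, sequence the 16S product instead of clearing the bird, because some goose mycoplasmas have no name yet. Back up a selection of the M. anserisalpingitidis calls with partial rpoB sequences.

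Each certificate should state the host species, the site swabbed and whether DNA was detected. Summarise the group as positives divided by geese tested, keeping any different sites apart. Warn the reserve that positives may be common and do not in themselves demonstrate disease or a capacity to infect its residents.

The case for this site is less secure in greylags than in white-fronted or bean geese, and little of it comes from live birds. Ask whether the agreement could allow an additional throat swab from some individuals, then compare the cloaca-only and throat-only positives. Any goose that develops respiratory signs needs a separate investigation that includes the airway.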